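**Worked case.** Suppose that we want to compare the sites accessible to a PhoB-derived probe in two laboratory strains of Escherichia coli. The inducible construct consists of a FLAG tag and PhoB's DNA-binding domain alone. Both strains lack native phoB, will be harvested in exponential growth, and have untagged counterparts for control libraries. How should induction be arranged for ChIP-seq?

Highly transcribed regions often produce spurious peaks, but the untagged libraries are there to expose them.

The design does compare a regulator across hosts that might activate it unequally. With a full-length response regulator, the phosphorylated proportion can differ about fivefold at equal abundance, obscuring sites in either host. Reports are mixed, so such proteins call for a check with two doses and phosphorylation measurements.

That problem, however, requires binding to be controlled by phosphorylation. PhoB accepts its phosphate on the receiver domain, which this construct lacks, and the isolated DNA-binding domain binds without it. However the strains' kinases behave, they have no switch to operate on the probe.

Use the ordinary design. Titrate the inducer, and choose one dose per strain that gives clean peaks and matching Western signals. Run replicates in parallel with the untagged and uninduced controls, apply the same thresholds, and compare enrichment at corresponding sites.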